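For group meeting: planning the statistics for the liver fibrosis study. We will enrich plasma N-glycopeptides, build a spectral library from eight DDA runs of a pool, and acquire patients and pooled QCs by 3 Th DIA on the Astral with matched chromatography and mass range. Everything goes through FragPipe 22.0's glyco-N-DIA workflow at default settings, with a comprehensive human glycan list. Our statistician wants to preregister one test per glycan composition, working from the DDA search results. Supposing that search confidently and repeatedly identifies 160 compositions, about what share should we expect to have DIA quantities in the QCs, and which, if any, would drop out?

On measurement grounds alone, I would expect nearly all 160. The QCs resemble the library pool, chromatography and mass range match, and narrow Astral windows should recover most things that DDA sees repeatedly. A composition also needs only one quantified glycopeptide to count.

However, the statistician is working from search results, whereas DIA-NN can quantify only what reaches it in a usable library. FragPipe builds that library through EasyPQP, which matches modification masses against Unimod. A comprehensive glycan list widens the search without necessarily widening what the later steps recognize. If unmatched masses are lost in that handoff, whole compositions would vanish however good their spectra were.

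Which would be exposed? Unimod covers many small glycans, high mannose forms and common biantennary structures, but has much thinner coverage of large, branched, heavily sialylated or fucosylated ones. Those could make up much of a list of 160 plasma compositions. Their absence could go unnoticed because biantennary glycans dominate the signal, yet branching and fucosylation are central to liver fibrosis.

I am unsure whether the 22.0 defaults carry unmatched masses all the way through, so this is an inferred software risk, and if they do, recovery should be around 90%. For planning, I would provisionally expect only a third to a half, with losses concentrated among larger triantennary and tetraantennary compositions. Before preregistering, I would put one pooled QC through the entire workflow and compare compositions in the search results, library and DIA report, repairing any modification mapping gap before fixing the list of tests.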